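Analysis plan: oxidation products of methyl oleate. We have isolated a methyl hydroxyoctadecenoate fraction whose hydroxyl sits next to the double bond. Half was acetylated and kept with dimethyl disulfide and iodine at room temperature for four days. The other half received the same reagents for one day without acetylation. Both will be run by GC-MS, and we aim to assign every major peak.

For the acetylated half, we will search first for mass 342, which is 12 below the starting ester. Allylic acetates mainly exchange acetate for a methylthio group and keep a double bond, so searching for the ordinary adduct at 448 would miss the main products. We expect two positional isomers, together roughly 60%, with tris(methylthio) compounds at 436 remaining minor even after four days. The free alcohol should mainly give the normal bis(methylthio) adduct, mass 406. We will analyze that half without acid hydrolysis, which destroys the adduct and leaves mostly allylic thioethers.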